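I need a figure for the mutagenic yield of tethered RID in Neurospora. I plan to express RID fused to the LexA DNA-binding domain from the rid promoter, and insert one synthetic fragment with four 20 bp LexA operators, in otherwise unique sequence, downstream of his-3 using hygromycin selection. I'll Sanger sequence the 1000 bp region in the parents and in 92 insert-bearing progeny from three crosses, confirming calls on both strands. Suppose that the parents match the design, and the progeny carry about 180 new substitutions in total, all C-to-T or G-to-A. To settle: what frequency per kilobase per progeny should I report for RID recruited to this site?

Your denominator is 92 progeny with 1 kb read in each, or 92 kb. Reading both strands confirms the calls without doubling that length. Both C-to-T and G-to-A changes belong in the numerator, since they represent the same kind of event on opposite strands, and the matching parental sequences show that they arose during the crosses.

The main alternative I would consider is that the operator array triggers ordinary repeat-induced point mutation without any tethering. That process works efficiently on duplications of roughly 400 bp or more and becomes very weak with much shorter homology. Your four operators total only 80 bp, in otherwise unique sequence, so they are very unlikely to supply a meaningful share of 180 mutations. Ordinary replication errors are many orders of magnitude too rare and would not give this exclusive spectrum.

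An unintended second copy of the fragment would matter more, because it would provide a long enough repeat, and a clean Sanger read need not reveal it. Nothing you describe suggests one, however, and a routine copy-number check of the parent would cover it if that is not already part of your strain validation. An operator-only cross would provide a measured background, which I would expect to be near zero.

I would report about 2.0 substitutions per kilobase per progeny, from 180 divided by 92 kb, or roughly 2 × 10⁻³ per base pair. Describe it as the frequency in insert-bearing progeny after one cross, across this 1,000 bp window, with RID-LexA expressed from the rid promoter. Include the counts for each cross and the fraction of progeny carrying any mutation, because these changes tend to cluster and the mean need not describe a typical spore.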